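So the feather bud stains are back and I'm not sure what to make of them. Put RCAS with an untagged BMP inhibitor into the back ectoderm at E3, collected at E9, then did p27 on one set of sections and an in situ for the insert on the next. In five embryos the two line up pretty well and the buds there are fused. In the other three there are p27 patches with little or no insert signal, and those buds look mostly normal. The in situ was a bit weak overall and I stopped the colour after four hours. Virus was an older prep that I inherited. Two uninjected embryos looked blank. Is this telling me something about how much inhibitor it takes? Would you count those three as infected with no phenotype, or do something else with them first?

I wouldn't count them yet or infer a dose threshold. Your old stock may contain virus that has lost the insert, which still makes p27 and can outgrow intact virus. The in situ may also be too weak. Or the p27 may be endogenous: some embryos, even SPF, make patches of it, so two blank controls can't clear the rest. How often this happens in back skin is uncertain.

1. Repeat the in situ beside one of the five good embryos and an uninjected control, developing overnight if background allows. If signal appears, low expression becomes plausible.

2. Check adjacent sections with an antiserum or gp85 probe specific to your vector's envelope subgroup (usually A or B, whereas endogenous loci are E). If the good five stain and these patches don't, they're probably not RCAS.

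3. PCR across the cloning site using DNA from stock-infected DF-1 cells, with plasmid as the reference. A shorter band indicates deletion. If there are deletions, or doubt remains, make fresh virus from sequence-verified plasmid with minimal passaging.

Score the phenotype in insert-positive patches, and report the three separately, calling them infected only if envelope or insert confirms it.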